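Dissolution tests are meant to predict how much drug an animal will absorb. A drug held in the polymer HPMCAS-HF can release well in standard fed-state fluid but poorly at the lower pH of a fed monkey's intestine, probably because it crystallises while trapped. The test then promises too much.

I also read about indole, which protects Pseudomonas against an antibiotic. Mutations can shift the protective dose, possibly by changing a balance between defence and stress. A mutant tested only at the wild type's dose can look unprotected.

Both times, a single test setting gets mistaken for the candidate's whole range.

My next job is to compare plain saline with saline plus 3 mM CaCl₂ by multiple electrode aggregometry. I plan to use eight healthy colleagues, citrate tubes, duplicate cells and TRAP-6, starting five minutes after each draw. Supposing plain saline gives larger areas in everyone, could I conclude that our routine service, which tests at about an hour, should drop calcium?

My diluents correspond to the formulations or strains, and time since collection to the pH or dose. Like the fed-state fluid, my test sits where the winner may look unusually good. Dropping calcium could weaken every routine result.

The parallels can't supply the direction, but it is known here, though unexplained. With calcium, TRAP aggregation is roughly 30% depressed at five minutes, whereas with saline it is already complete. After resting, calcium gives more. So I could conclude only that saline suits immediate testing. I'll repeat the paired runs at thirty and sixty minutes, calculate the mean difference and confidence interval at each time, and keep calcium for samples aged 30–120 minutes.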